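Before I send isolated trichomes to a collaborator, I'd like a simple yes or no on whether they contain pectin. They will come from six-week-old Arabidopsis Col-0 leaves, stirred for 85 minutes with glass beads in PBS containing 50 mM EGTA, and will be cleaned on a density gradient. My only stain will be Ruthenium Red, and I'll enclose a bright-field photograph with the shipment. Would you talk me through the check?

Your plan will answer that question as it stands. Stirring does complicate pectin staining when the dye is Toluidine Blue O. From simple inspection, most stirred trichomes remain pale after five minutes in that dye, while most vortexed ones turn pinkish purple, and both are colored by about an hour. Someone using it on your preparation would need the longer stain to avoid mistaking slow color for missing pectin.

You are using Ruthenium Red, which colors stirred and vortexed trichomes evenly red, so the ordinary procedure applies.

1. Collect the trichomes from the gradient and wash away the gradient medium and isolation buffer as you normally would.
2. Resuspend them gently and withdraw a small aliquot straight away, before they settle. A wide-bore tip helps the branched cells pass without clogging.
3. Cover the aliquot with Ruthenium Red at your usual concentration and incubate for your usual time. Stirring calls for no adjustment.
4. Rinse off the free dye, mount the cells and spread them enough to see individual stalks and branches.
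5. Examine several fields in bright field, with a little unstained material for reference. Expect an even red across the stained walls.
6. Photograph a representative field, and record the isolation and staining conditions for your collaborator.

Describe the result as showing that pectin is present. Red walls don't establish that every bit was retained, but your yes-or-no question doesn't require that. You have no need for a second dye, a vortexed comparison or a series of incubation times. If the walls are evenly red, record the batch as containing pectin and send it.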